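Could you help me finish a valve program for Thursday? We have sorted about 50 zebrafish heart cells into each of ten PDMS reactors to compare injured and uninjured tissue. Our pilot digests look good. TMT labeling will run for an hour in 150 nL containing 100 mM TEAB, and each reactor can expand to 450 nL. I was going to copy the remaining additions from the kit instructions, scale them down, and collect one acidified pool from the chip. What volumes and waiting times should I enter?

Load Tris in place of the kit's hydroxylamine, and give it a full hour. When formic acid follows hydroxylamine in PDMS, the channels can darken and develop bubbles that push your peptides out of place or block collection.

Program 50 nL of 200 mM Tris, pH 8, at the end of labeling. That supplies 50 mM of a primary amine to use up the remaining tag. Set 60 minutes of shaking, because the kit's 15 minutes may end before the liquids have mixed. Then deliver 200 nL of 10% formic acid. You will have 400 nL at 5%, which fits. If you used an acid-cleavable surfactant, hold at 40 °C for 55 minutes before pooling and C18 cleanup.

Keep your TEAB. Bicarbonate is a natural suspect for gas, but changing the quencher prevents the trouble with that buffer still present.

This advice comes from visual evidence on a single platform, so photograph a reagent-only run on Wednesday. Should anything bubble or darken, leave out the quencher and TEAB in turn to locate the cause.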